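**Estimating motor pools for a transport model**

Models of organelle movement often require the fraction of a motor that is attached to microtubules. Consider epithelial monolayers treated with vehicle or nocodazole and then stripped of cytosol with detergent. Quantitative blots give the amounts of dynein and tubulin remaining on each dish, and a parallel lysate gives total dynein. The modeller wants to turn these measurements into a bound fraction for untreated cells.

The customary estimate, (vehicle residue − nocodazole residue)/total, wrongly assumes a constant background. As tubulin falls, dynein, dynactin, BICD2 and LIS1 can rise, apparently by relocating to the extraction-resistant nuclear envelope. The numerator thus equals microtubule loss minus gain elsewhere, and it can be negative. Do not enter this estimate in the model or round it to zero. Report it as net redistribution, and measure binding independently, for example by live imaging. Since recruitment may vary among cell types, examine nuclear rim staining under both treatments, before and after extraction.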